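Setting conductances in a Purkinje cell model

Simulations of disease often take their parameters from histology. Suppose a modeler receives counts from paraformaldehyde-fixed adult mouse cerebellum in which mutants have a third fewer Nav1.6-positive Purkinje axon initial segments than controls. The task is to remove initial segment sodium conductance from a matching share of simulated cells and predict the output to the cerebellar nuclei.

Have the staining repeated before changing any conductance. Paraformaldehyde or weak antibodies can miss Nav1.6 more often in one genotype, creating a deficit that better detection erases. Fix new tissue in 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and choose an antibody that labels virtually all control segments. Recount each animal within Kv1.2-positive pinceaux, which surround the segments and must be present in both groups. This avoids the crowded ankyrin-G signal of the granule layer. Model only a deficit that persists, and take conductance values from recordings.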